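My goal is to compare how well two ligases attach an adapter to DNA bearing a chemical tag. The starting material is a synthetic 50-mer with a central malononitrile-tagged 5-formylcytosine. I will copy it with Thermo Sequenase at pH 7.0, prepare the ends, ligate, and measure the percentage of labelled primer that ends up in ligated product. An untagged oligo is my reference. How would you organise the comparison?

Secure the copying step first, because unfinished strands will look like ligation failures. Despite the tag's reputation for reading as T, this polymerase inserts both A and G there, and tends to stall after A. An ordinary equimolar mix would therefore penalise your tagged sample.

Copy both templates using reduced dATP (37.5 µM) and increased dGTP (150 µM), keeping dCTP and dTTP at 75 µM each. Yields are not well established, so check completion on a denaturing gel. Then purify the fully extended duplexes and give each ligase equal amounts.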